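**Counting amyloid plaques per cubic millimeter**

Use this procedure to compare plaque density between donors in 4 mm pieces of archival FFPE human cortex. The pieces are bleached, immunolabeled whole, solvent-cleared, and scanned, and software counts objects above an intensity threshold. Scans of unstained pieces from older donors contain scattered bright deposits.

Pigment can be counted as plaques, yet copper quenching after labeling also dims real plaques in cleared blocks.

1. After bleaching and washing, before any antibody, apply 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. This timing spares the label.
2. Remove excess copper with two one-hour PBS washes, then one overnight.
3. Stain, clear, and count without requenching, because suppression lasts weeks.

Experience elsewhere is mixed, so first verify against untreated and no-primary pieces, imaged identically, that pigment dims while plaques stay bright.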